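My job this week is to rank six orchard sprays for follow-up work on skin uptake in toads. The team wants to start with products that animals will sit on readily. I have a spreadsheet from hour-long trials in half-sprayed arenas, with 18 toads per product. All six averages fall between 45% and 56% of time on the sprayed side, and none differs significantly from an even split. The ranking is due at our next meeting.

This ranking depends on where toads spend the day, and I only have their first hour. Some may not have moved yet, and others may still have been exploring. A spray at 50% now could end up at a quarter or less over a day, while another stays at half. Sorting by confidence limits would not help, because those also apply only to the hour observed.

I will tell the meeting that all six results are inconclusive and request 24-hour recordings, lit by infrared at night. To keep the work manageable, I will read one frame per 15 minutes. Thinning frames costs little, whereas cutting hours can change the answer.

Each toad's score will be its treated positions as a percentage of treated plus clean positions, leaving out the boundary strip. I will run Wilcoxon signed-rank tests against 50%, control the false discovery rate over the six sprays, and check that animals sampled both sides and cumulative occupancy leveled off. Then I can rank them, remembering that avoidance in an arena does not establish safety in an orchard.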